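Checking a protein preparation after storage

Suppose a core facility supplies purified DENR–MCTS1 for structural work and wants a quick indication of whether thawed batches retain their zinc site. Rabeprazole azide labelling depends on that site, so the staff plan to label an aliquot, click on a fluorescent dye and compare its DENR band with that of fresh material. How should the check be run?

Convention keeps the thiol blocker N-ethylmaleimide (NEM) out of a labelling reaction, on the assumption that it would take the target. DENR's zinc site, however, still captures this probe with NEM present. Uncapped, even good material gives a weak, diffuse band, whereas NEM visibly strengthens and sharpens it, by an unmeasured amount. Combine 2 µM probe with at least 1 mM NEM for 10 minutes, click, and run a non-reducing gel. Because the best timing is unsettled, also try quenching straight after labelling, the order retained for live cells. Standardise on simultaneous addition if its band is stronger and cleaner, and otherwise on the quench.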